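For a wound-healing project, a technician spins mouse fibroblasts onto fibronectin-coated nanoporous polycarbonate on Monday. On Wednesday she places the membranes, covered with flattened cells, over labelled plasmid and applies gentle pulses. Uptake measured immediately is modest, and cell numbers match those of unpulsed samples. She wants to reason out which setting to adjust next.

Raising the voltage is the usual remedy, though it can fail when cells pulsed minutes after spinning have not sealed, which is when alumina helps.

Treat the pore resistance and the leak resistance beneath a cell as a voltage divider. Then, roughly, local voltage = voltage across the filter × R_leak / (R_leak + R_pore). Poor adhesion lowers R_leak and wastes the pulse.

These fibroblasts have spread for two days, so contact is established and local voltage should rise usefully with applied voltage. She should keep her membranes, increase the voltage stepwise, and stop when uptake suffices or counts fall.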